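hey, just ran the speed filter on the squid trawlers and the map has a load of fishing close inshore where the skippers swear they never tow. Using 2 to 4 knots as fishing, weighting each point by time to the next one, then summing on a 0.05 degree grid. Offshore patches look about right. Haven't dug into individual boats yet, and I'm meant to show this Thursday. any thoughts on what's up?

My best bet is boats passing through 2 to 4 knots as they enter or leave port, inflated by your weighting. If a unit switches off at the quay, its last slow fix inherits the whole stay.

Sort the inshore points by weight, then plot tracks for the top few boats. That should separate these causes:

1. A few huge weights point to reporting gaps. Cap intervals at about twice the normal ping interval, and calculate them per vessel before speed filtering. Otherwise, the last towing fix also inherits all the steaming and port time that follows.
2. Ordinary weights along harbour approaches mean slow transit. Remove fixes within about 1 to 2 km of ports, extending along channels where needed.
3. Clusters or loops in sheltered bays suggest waiting, sorting catch or dodging weather. Require a plausible tow duration if your ping rate allows, and mask known anchorages.

Your cells are about 5 km tall, so harbour activity can look well out to sea. Filter the points before gridding.

For Thursday, fix the weights, exclude the harbours and check that the offshore patches hold steady. Label anything left inshore as unverified slow activity. If it shows repeated, tow-like runs, check logbooks for another fishery and ask the skippers before presenting it.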